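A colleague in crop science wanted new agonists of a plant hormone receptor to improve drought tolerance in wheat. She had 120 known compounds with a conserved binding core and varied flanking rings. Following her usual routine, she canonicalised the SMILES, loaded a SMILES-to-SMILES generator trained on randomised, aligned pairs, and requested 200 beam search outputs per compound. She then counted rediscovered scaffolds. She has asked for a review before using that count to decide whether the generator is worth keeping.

The count may undersell the generator, chiefly because of how the inputs were written. Canonicalisation often places a flanking group first. Having learned from pairs with matching openings, the model probably holds on to that group and makes its changes further along, where her core lies. A wider beam would leave this problem in place. Moving the core to the front is the main correction, and might roughly double recall even with beam search.

She should identify the core atoms by substructure search, then produce many versions of each compound using RDKit's RenumberAtoms with shuffled indices and canonical=False. Reading the match against _smilesAtomOutputOrder will show which versions start with the entire core. Setting a root atom cannot guarantee this, because the string may branch away immediately. Where no version is uninterrupted, the one that finishes the core first will do. One string per compound suffices, and using more remains untested.

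If her software permits, she can also start each output with the opening core tokens already supplied. This is a lesser refinement, appropriate only when the core must stay and the prefix leaves every flanking position free to vary.

She should then switch to multinomial sampling at temperature 1.2, reject partial strings that can no longer be valid, and collect thousands of outputs per compound. Two hundred will miss reachable scaffolds.

Her pooled count should be accompanied by mean recall per input. Using Bemis–Murcko scaffolds, this is the number of distinct known ones found over the total known, with the starting compound's scaffold left out of both.

These recommendations rest on sparse evidence. Before rerunning everything, she should try canonical, randomly rooted, core-led and prefix-forced inputs on a subset, with both decoders at the final budget, and look for gains in core retention as well as recall. Reordering could backfire if she moves to a generator trained only on canonical SMILES.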